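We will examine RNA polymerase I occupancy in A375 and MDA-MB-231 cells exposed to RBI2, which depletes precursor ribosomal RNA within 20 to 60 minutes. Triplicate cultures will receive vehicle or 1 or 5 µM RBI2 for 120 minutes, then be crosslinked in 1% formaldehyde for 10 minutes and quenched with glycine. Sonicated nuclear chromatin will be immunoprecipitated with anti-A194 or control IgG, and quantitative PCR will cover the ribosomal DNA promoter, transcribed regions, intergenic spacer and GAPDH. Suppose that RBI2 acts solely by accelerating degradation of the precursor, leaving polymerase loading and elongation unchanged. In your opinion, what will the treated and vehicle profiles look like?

Formaldehyde fixes polymerase to the DNA it occupies, and anti-A194 recovers the largest subunit of RNA polymerase I. The signal therefore reflects polymerase density, which is set by loading and movement along the gene and does not depend on how long the transcript survives.

A single 120-minute sample could in principle miss an early change that had reversed, given that the precursor falls within 20 to 60 minutes. That would require a temporary change in loading or elongation, however, and the proposed mechanism leaves both untouched. Earlier samples would give the same profile, so the timing does not affect the prediction.

Treated and vehicle profiles should overlap within replicate variation, at both 1 and 5 µM and in both cell lines. Each should show strong enrichment over IgG at the promoter and throughout the transcribed regions, with low signal in the intergenic spacer and background at GAPDH. There should be no promoter loss, 5′ pile-up or extra decline towards the 3′ end, despite the depletion of precursor RNA.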